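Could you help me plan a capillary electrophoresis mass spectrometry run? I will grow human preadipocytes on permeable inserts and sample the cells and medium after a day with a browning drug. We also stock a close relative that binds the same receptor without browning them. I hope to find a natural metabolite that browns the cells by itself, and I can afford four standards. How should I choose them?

The usual choice is the four largest intracellular increases, but that risks missing your mimic. In human preadipocytes, a metabolite can drop inside treated cells, rise in the medium below the software's intensity cutoff, and still cause browning when added.

Run the inactive relative alongside your drug and vehicle. Shortlist metabolites that only the browning drug moves, whether up or down. Look for each in the raw medium traces, including beneath the cutoff. Buy your four standards from that shortlist and titrate them onto fresh cells, measuring browning and viability.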